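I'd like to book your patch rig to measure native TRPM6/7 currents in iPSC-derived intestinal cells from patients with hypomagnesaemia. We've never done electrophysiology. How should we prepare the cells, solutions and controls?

Start with a pilot day on healthy control cells, with an experienced patcher doing the recording, since learning takes weeks.

1. Plate single cells sparsely on thinly Matrigel-coated glass coverslips one or two days ahead. Monolayers are electrically coupled, and thick gel fouls pipettes. Confirm TRPM6 expression first, as immature cultures may have little.

2. Make a bath of (in mM) 140 NaCl, 5 KCl, 2 CaCl2, 10 HEPES and 10 glucose, at pH 7.4 and about 300 mOsm.

3. Make a pipette solution of 120 caesium glutamate, 8 NaCl, 10 EGTA, 5 EDTA and 10 HEPES, at pH 7.2 with CsOH and about 290 mOsm. Filter and freeze aliquots. Removing magnesium maximises the current, whereas adding about 0.5 mM free magnesium without EDTA better reveals regulatory defects. If you later add MgATP, pilot it at 1 to 2 mM without EDTA, since it can inhibit native current even with healthy TRPM6.

4. Plan on ramps from -100 to +100 mV every two seconds for five to ten minutes, comparing pA/pF at +80 mV.

5. Identify the current by its outward rectification and suppression by high internal magnesium or 10 to 30 micromolar NS8593. TRPM7 will contribute even without functional TRPM6, so include isogenic corrected lines and ideally a TRPM6 knockout.

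6. Allow 10 to 15 cells per line across three differentiations, at roughly five good recordings daily.

Send your preferred dates, patient variants and biosafety approval when booking.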